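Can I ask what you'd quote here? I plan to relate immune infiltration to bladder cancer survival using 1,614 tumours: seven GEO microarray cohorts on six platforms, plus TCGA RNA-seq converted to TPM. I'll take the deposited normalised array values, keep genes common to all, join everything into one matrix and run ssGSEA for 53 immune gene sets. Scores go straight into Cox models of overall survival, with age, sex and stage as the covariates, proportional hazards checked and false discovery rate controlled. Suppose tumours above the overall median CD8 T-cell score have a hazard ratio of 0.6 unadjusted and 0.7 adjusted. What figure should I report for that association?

Your comparison depends on who ends up above the overall median. Because ssGSEA ranks genes within each tumour, it is tempting to assume that platform differences cancel. Differences in overall scale do, but gene-specific ones don't. A CD8A probe may be bright on one array and near background on another, while TPM orders genes differently again. Keeping common genes leaves those biases intact, so whole cohorts will shift up or down in score.

To matter, those shifts need only approach the spread of scores within a cohort, which is likely across six array platforms and RNA-seq. Your high and low groups will then partly represent different studies. Those studies also differ in survival through treatment, era, recruitment and the mix of muscle-invasive and non-muscle-invasive disease. Age, sex and stage capture only some of that. The move from 0.6 to 0.7 doesn't show that the confounding is gone, and neither proportional hazards checks nor false discovery control addresses it. The remaining bias could create, exaggerate or mask an effect of this size.

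I wouldn't quote either figure as the CD8 association, and the right one can't be recovered without refitting. Plot scores by cohort, standardise them within each, and fit an adjusted Cox model stratified by cohort, or combine cohort-specific estimates by random-effects meta-analysis. Report that hazard ratio per standard deviation, with its confidence interval and heterogeneity, using within-cohort medians if you want a high versus low comparison. A protective association may survive, but 0.7 doesn't yet establish it.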